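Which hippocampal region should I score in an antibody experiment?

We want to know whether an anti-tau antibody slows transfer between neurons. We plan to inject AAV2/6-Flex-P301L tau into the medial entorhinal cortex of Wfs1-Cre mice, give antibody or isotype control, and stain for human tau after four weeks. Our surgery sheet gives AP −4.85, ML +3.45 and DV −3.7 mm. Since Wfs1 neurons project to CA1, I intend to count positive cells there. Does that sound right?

Best answer: Change the depth to DV −3.3 mm if CA1 is your endpoint. Wfs1-Cre gives CA1-selective spread from that dorsal site, but at −3.7 you should expect tau in the dentate gyrus, with weaker CA1 labeling. Your controls could leave the antibody little to reduce, and a treated group injected slightly deeper could look protected.

Few sites have been mapped, so pilot both depths with a Cre-dependent reporter. Co-stain for Wfs1 and reelin, and see whether axons end in CA1 stratum lacunosum or the dentate molecular layer. These depths assume 700 nl at about 3 × 10^11 genome copies per ml, and another age, volume or serotype needs recalibration.

In the antibody experiment, map each injection's center and ventral extent without seeing the hippocampal result. Compare treatments only within a placement class. Score both CA1 and dentate, counting somata at least twice as bright as negative neurons in the same image and dividing by subfield area.

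Finally, check for transgene RNA by in situ hybridization. CA1 also expresses Wfs1, so stray virus could mimic transfer there.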